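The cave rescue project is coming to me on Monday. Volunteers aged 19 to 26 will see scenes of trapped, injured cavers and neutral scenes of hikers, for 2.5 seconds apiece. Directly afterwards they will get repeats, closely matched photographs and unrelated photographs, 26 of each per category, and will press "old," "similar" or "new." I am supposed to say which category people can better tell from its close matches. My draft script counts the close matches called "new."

Each press on a close match comes from a choice among three answers, and two of them reject it as a repeat. My script credits only one. In young adults tested immediately on scenes, crediting "new" favors neutral pictures and crediting "similar" favors negative ones, although ordinary recognition barely differs. My choice of key could decide my conclusion.

So I need two scores per person and category. The first is the proportion of close matches called "similar" minus the proportion of unrelated photographs called "similar." The second is the proportion of close matches called "new" minus the proportion of repeats called "new." I'll also report every response proportion, along with recognition, which is the "old" rate for repeats minus that for unrelated photographs.

Which score is the truer measure of discrimination is unsettled. If they rank the categories alike, I'll report both and carry on. If they conflict, I'll write that the result depends on scoring. Before naming a winner, I'll then try having fresh volunteers pick each studied photograph from beside its own close match.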